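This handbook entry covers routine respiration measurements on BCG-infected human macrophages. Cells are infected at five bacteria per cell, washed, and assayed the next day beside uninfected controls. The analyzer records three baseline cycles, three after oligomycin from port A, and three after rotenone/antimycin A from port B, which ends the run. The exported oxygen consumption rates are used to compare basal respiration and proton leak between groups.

Use the ordinary subtraction within each well. Background readings can mislead in heavily infected macrophages when FCCP precedes rotenone/antimycin A, because that sequence can inflate the final rate. Such runs need separate wells without the uncoupler. This protocol contains no FCCP, so every well already supplies a suitable background.

1. Normalize rates to cell number, because infection can change how many cells remain attached.
2. Look at the raw traces. Rates should step down after each injection, and a missing response may indicate a failed port.
3. Take each well's minimum after rotenone/antimycin A as its non-mitochondrial rate. Do not borrow the uninfected value, since infection itself can raise this rate.
4. Subtract that minimum from the third baseline reading. This gives basal respiration, the mitochondrial share of resting consumption.
5. Subtract the same minimum from the lowest oligomycin reading. This gives proton leak, which is part of basal respiration and should lie between zero and that value.
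6. Average the wells in each group and compare across independent experiments, since wells on one plate are technical replicates.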